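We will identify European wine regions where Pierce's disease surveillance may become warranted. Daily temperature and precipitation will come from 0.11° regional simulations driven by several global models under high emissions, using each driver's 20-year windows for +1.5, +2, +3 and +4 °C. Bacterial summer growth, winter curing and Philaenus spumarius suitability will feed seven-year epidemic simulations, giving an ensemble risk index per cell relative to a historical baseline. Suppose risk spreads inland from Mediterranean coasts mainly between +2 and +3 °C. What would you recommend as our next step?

Let's start with what this kind of model was built on. The growth and curing relationships come largely from cultured bacteria, inoculated grapevines and North American disease experience. They rely on a susceptible host, similar bacterial temperature responses and an effective vector. European vineyards grow susceptible Vitis vinifera, and the temperature biology should transfer reasonably well. The main difference is the vector, since American epidemics are largely driven by sharpshooters. We have addressed that by including Philaenus spumarius, although climatic suitability does not measure its transmission rate in vineyards. That limits claims about outbreak size much more than it limits a ranking for surveillance.

The method also relies on realistic temperatures, and we are feeding it simulations. Could the inland spread just reflect our choice of models? Using each driver's own warming windows removes much of the difference in climate sensitivity, the historical comparison reduces persistent offsets, and the ensemble dilutes individual quirks. Biases can still matter near thresholds, so a local error of a degree could move a marginal district into a neighbouring warming level. To overturn the broad pattern, though, the errors would have to create a coherent coast-to-inland advance across several drivers. It is much more likely that milder winters weaken curing first near the coast and then inland, as we would expect physically. At roughly 12 km resolution, we can rank regions, though not individual slopes.

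We should therefore accept the pattern and turn it into a staged surveillance plan. We overlay the risk maps on vineyard areas and rank regions by the warming level at which risk emerges, showing agreement among the existing runs alongside. Coastal regions already at risk get vine and vector testing now. Inland regions that cross between +2 and +3 °C get baseline spittlebug surveys and checks on incoming planting material, with routine testing expanded as warming approaches +2 °C.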